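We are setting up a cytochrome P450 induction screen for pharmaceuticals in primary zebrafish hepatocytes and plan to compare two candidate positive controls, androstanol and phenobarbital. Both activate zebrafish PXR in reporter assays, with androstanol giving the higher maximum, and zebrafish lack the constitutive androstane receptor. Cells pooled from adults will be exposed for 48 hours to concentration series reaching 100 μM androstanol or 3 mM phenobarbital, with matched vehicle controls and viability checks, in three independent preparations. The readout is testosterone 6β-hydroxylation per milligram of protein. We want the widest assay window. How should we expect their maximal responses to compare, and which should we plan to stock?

My starting point is that, without CAR, both compounds presumably act mainly through PXR. I can't give phenobarbital the extra route it has in mammals, so the reporter data would favor androstanol, provided exposure is comparable and enzyme activity follows transcription.

Exposure is where I hesitate. Typical reporter lines metabolize little, whereas hepatocytes are equipped to clear steroids. Androstanol has a free 3-hydroxyl group, an obvious site for glucuronidation or sulfation, and fish liver does both. Could 100 μM simply outlast that? A milliliter holds 100 nmol. If I guess 0.3 mg of cell protein and conjugation at 0.2 to 1 nmol per minute per milligram, the supply lasts roughly 6 to 28 hours. Those rates are assumptions, but they make depletion well before 48 hours plausible, and poor solubility leaves little room to raise the dose. Phenobarbital is slowly metabolized and starts thirty times higher, so it should keep stimulating the receptor throughout. Since enzyme accumulates over many hours, a sustained weaker signal can beat a brief stronger one.

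I also wonder whether residual androstanol could compete with testosterone in the activity assay. Clearance and ordinary washing should limit that, and any remainder would further reduce its apparent response. Against phenobarbital, 3 mM could be toxic, but the concentration series and viability checks will reveal the usable maximum. Its reputation as a poor inducer in fish gives me more pause, although as I recall that mainly concerns CYP2B-type responses, and here it is known to activate the receptor relevant to a CYP3A-type readout.

I therefore lean toward phenobarbital giving the larger maximal response and would plan to stock it. The main risk with androstanol is that the hepatocytes remove it before its higher efficacy pays off. Because that rests on a guessed clearance rate, I would hold the bulk order until the three planned preparations are in.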